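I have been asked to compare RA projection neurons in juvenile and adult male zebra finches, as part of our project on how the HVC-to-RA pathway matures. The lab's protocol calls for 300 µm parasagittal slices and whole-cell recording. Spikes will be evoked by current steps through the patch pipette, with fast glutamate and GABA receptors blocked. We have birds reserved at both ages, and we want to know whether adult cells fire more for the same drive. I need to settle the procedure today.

My first question is whether the cutting plane could distort this comparison. It could if I were stimulating the HVC tract to measure total input strength or count fibers. HVC and RA lie at similar distances from the midline, but their connecting axons can still leave a straight parasagittal slice. For that job I would mount each hemisphere dorsal side down on a ramp of about 26°, and check the benefit by maximal evoked current, since the evidence for that angle is thin.

Here, though, the drive comes through my pipette, and fast synaptic transmission is blocked. Nothing I measure needs an axon to conduct from the tract into RA. The lab's usual slices will do, so my procedure is as follows.

1. I will divide the brain at the midline, glue each medial face flat on the stage, and cut at 300 µm in cold, oxygenated solution.
2. I will keep the slices containing plenty of RA and give both ages the same recovery time, solutions and recording temperature.
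3. I will patch healthy cells below the damaged surface, identify projection neurons by their firing and spike shape, and let the blockers take full effect.
4. In current clamp, I will balance the bridge, note any spontaneous firing, and bring each cell to a common baseline voltage.
5. I will use small negative steps to calculate input resistance as voltage change divided by current. Increasing positive steps will give me spike threshold and firing rate against current.
6. I will exclude unstable recordings by criteria fixed beforehand, then compare the firing curves between ages with cells grouped by bird.

My conclusion will concern how RA cells turn injected current into spikes, and the number of surviving HVC fibers should matter little to that. I will book the vibratome and cut as usual.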